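When does a negative result just mean that I asked too little?

I read that liver cancer cells fed glucose can tolerate antisense drugs that injure mouse liver. Galactose makes them depend on their mitochondria and can expose the toxicity, probably because mitochondrial damage contributes to it.

Likewise, an RNA alarm from endosomes hardly harms HeLa cells until a second sensor stops translation and depletes a protective protein. Both effects stay hidden while the cells are otherwise comfortable.

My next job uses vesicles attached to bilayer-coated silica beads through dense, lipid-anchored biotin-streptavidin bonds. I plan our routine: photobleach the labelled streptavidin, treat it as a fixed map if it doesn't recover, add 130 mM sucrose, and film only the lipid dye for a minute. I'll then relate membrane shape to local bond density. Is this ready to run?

I'd be certifying the map in comfort and using it under stress, when new behaviour can emerge. Bleaching is my glucose culture or solitary alarm, and sucrose supplies the added demand. If bonds move, I'll assign them to places they have left.

With neutravidin on flat bilayers, osmotic blisters shove apparently frozen bonds aside intact, since stretch drives them far harder than diffusion. Dense layers get smaller holes, nearer the edge, but still dark. For streptavidin on beads this is only a suspicion, so I'll film both channels from the first seconds before trusting any map. Displacement should show as dark holes under lipid domes, with total background-subtracted linker signal unchanged.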